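A plant biologist would assume that cargo in small coated vesicles belongs in the fastest spin's pellet. Yet I read that, in infected leaves, pathogen proteins are captured mainly from the slower pellet, which is easily discarded, probably because the vesicles keep their coats on reaching larger compartments.

Soil chemists have similar trouble. After separating minerals in a dense salt solution, they rinse away the salt and lose organic carbon with it, so the mineral pool reads low. In both cases, tidying the sample removes what was wanted.

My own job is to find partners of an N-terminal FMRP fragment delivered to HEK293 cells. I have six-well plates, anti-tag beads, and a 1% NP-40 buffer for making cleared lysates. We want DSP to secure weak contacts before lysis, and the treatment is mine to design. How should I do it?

I too have a step that throws material away unseen, and it takes whatever is heaviest. My debris pellet answers to the slow leaf pellet and the soil washings. DSP probably knits this fragment's assemblies together until they sediment, which would shorten my partner list. Beads need soluble material, so I must prevent that shift.

The dose is something I couldn't deduce. The customary 0.5–1 mM pellets most of this bait, while 1–10 µM preserves solubility, far beyond a few halvings. I'll centre on 10 µM, for 30 minutes at room temperature, and cover 0.5–100 µM alongside solvent alone. After blotting both fractions for the fragment and endogenous FMRP, I'll keep the highest dose that raises neither protein's share in the pellet.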